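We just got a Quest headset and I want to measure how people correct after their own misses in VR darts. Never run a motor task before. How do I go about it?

Build a simple throwing task and measure correction only once people's errors have levelled off. Their early misses mostly reflect learning how throwing works in VR, and including them pulls the correction rate down.

Use Unity with the Meta XR SDK, plus the free Unity Experiment Framework for trials and logging. Start with controllers and wrist straps, as hand tracking struggles with fast throws. Put the board at the standard 2.37 m, mark a standing spot, and have people release a trigger to throw. Estimate velocity from the last few frames, around 50 ms, and spend time making release feel right, since a poor release swamps everything else. Log controller pose every frame, plus release velocity, true landing point, any shift and displayed landing point.

Give 30 practice throws, then about 240 in blocks of 40 with rests, which takes roughly half an hour. Hide the flight and show only the landing. Analyse signed horizontal error, because vertical error depends heavily on release timing.

For each person, take the last ten throws and compute a robust mean error with its 95% confidence interval. Add earlier throws one at a time and keep the window with the narrowest interval. This always picks something, so check that it's flat, near zero and not very short. Within it, robustly regress the change in error on the current error, with an intercept. The negated slope is your rate.

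Treat it as an index and compare it with shuffled errors: a bad throw tends to be followed by a better one even without correction, so pure scatter gives 1. A literal fraction corrected needs a state-space model with motor noise, which rests on more assumptions.

Alternatively, in separate blocks, shift a random half of the landings left or right by up to one or two SDs of late practice scatter, blending the shift in if you show the flight. Skip the window and regress the change in true landing position on the preceding shift. A slope of -0.3 means they correct 30% of an imposed error, which is a different quantity.

Get ethics approval covering any altered feedback, pilot five people, and ask afterwards whether they noticed anything. Around 20 participants is a reasonable start for a group average, while individual differences need many more. Before recruiting, simulate a thrower who never corrects and confirm that you get about 1 for own misses and zero for shifts.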